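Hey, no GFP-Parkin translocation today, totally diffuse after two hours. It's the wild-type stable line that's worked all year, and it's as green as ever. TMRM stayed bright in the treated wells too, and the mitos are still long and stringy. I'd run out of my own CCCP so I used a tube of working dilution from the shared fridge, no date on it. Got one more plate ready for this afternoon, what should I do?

Use fresh CCCP, because that shared tube is almost certainly dead or too dilute. Bright TMRM and stringy mitochondria mean they never depolarised, so Parkin had no reason to move.

Make a 10 to 20 mM stock from powder in DMSO, or borrow a frozen aliquot that has worked recently. Dilute it into warm medium just before use, at your usual dose or 10 to 20 µM. Keep the medium the same as usual, since extra serum or BSA binds CCCP and weakens it.

Before committing the plate, test one TMRM-loaded well. The mitochondrial signal should collapse within five to ten minutes. If it does, treat the rest, keeping a DMSO control, and expect fragmentation followed by clear Parkin recruitment within one to two hours. If it stays bright, check the dilution and try doubling the dose in that well.

If you can't get good CCCP by this afternoon, use 10 µM FCCP, or antimycin A plus oligomycin at about 4 and 10 µM. Valinomycin at 1 µM works too. With none of those to hand, feed the plate and run it tomorrow, provided it won't overgrow.

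Freeze the new stock in dated, single-use aliquots at −20 °C, protected from light, and warn whoever owns the fridge tube.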